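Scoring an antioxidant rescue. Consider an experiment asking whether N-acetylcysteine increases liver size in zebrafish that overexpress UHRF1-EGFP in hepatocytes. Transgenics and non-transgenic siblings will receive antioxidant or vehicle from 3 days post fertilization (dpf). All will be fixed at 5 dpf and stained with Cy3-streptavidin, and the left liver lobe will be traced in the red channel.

The age at fixation, 5 dpf, is what makes this plan sound. At that stage both transgenic and sibling livers take up streptavidin, and transgenic areas drawn from Cy3 are comparable to those drawn from EGFP.

The difficulty with this line arises in older animals. By 7 dpf, transgenic livers can lack the stain although they remain green and sibling livers remain red. Tracing Cy3 would then underestimate the transgenic organ, so experiments running past day 5 default to EGFP for transgenics and streptavidin for siblings, with an anatomical check at the endpoint. No larva in this antioxidant experiment reaches that age.

The ordinary procedure therefore applies. Stain the four groups together, mount them in the same orientation, and trace the left lobe on coded images, taking care to leave out the gut, which is also rich in biotin. Compare treated with vehicle transgenics, and use the siblings to judge normal size and any general effect of the antioxidant. Use the Cy3 areas for all four groups as planned.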